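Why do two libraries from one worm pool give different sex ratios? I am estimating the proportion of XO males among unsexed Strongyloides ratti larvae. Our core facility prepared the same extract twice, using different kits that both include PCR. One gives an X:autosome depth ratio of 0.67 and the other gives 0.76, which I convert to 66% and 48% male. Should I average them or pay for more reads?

Neither will help, because both conversions assume that an all-female sample would score 1. PCR often recovers extremely AT-rich DNA poorly, to a degree that depends on the kit. Your worm's X is roughly 20% GC and its autosomes are 22%, a gap thought sufficient to pull XX animals down to about 0.68. Both of your readings could come from a pool without males.

Each kit needs its own female reference. Give the facility DNA from infective larvae, which are always female, and ask for replicates with each kit at the original input and cycle number. Sequence and map them as before. For each kit, divide the pool's ratio by the female ratio, subtract the result from 1, and double it. That is your male fraction, if the larvae yielded similar amounts of DNA.

The two estimates should then agree within replicate error. Bear in mind that a reference value 5% out can cost you ten percentage points. Findings on this bias are mixed, so check it with those controls before applying 0.68 to either kit.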